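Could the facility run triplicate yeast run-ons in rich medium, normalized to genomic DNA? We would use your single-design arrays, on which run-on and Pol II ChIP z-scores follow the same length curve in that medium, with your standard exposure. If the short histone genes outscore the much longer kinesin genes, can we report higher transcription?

Your sets differ in size, and a side difference can distort a comparison whenever it feeds the readout. For instance, immune cells that swallow more of one bacterial strain probably make it seem a stronger stimulus than it is.

In run-on work, the danger is signal falling with ORF length more steeply than ChIP, which overrates short genes. The remedy is to subtract the gap between the curves for each probe design. On the arrays and medium you specify, however, the curves coincide, leaving nothing to subtract.

So yes, that outcome would support higher nascent transcription of the histone genes. We'll normalize, average the replicates and compare them as usual.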